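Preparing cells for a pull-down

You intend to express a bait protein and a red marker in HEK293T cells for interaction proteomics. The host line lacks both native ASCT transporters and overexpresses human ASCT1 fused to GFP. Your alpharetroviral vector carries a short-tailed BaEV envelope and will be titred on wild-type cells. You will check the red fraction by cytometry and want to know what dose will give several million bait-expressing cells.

**First action:** Repackage the bait with VSV-G. A pull-down needs only gene delivery, and VSV-G works without ASCT2. The wild-type BaEV titre mainly reports ASCT2 entry and overstates delivery to your host hundreds of times. MOI 3 would leave about 999 cells in every thousand unmarked.

**If BaEV must stay:** Test host, wild-type and double-knockout cells at MOI 0.1, 1 and 3, with mock and VSV-G controls. Record at least 100,000 cells each on day 3 and compare unsaturated titres. Spinoculation at MOI 3 (1,200×g, 23 °C, 2 hours) recovers several-fold, a small part of the deficit. Subtract background from knockouts spun alongside.

**Why it happens:** Poor entry through human ASCT1 is established in this system, but the mechanism is unsettled. The same overexpressed receptor supports strong BaEV-driven cell fusion, so fusion cannot predict delivery. The GFP tag or HEK293T glycosylation might affect the size of the gap, and the titre comparison will not test either idea.

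None of these possibilities alters the choice. Use VSV-G unless you need BaEV entry and your measured fraction can supply the pull-down.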